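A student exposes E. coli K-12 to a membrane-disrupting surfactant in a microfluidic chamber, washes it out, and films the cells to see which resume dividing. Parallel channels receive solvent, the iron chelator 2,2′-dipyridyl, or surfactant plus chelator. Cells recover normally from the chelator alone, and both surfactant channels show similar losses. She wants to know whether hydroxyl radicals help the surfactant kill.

**1. Do her channels rule out radicals?**

No. Dipyridyl that is harmless alone can increase the radical signal, DNA damage and killing caused by a membrane-active compound. Equal survival could mean that radicals were never suppressed or, in principle, that harm offset protection. Filming survivors shares this ambiguity with plating them.

**2. What should she measure next?**

She should image hydroxyphenyl fluorescein (HPF), an imperfectly specific radical probe, in solvent and surfactant channels at 0, 250 and 500 µM dipyridyl. She needs no-dye controls and at least three independent cultures. At each dose, killing is log10(surviving fraction in solvent / surviving fraction in surfactant). If signal and killing both fall, radicals may contribute. Continued killing at baseline signal suggests that they are unnecessary. A persistent or rising signal is inconclusive.

**3. How can she cross-check the answer?**

Evidence for this interaction is limited, and dipyridyl protects against some membrane-active agents, so she must test her own surfactant. She should also compare killing and HPF with and without oxygen, omitting chelator. This requires anaerobic starters, purged medium and an enclosure where an obligate aerobe cannot grow. Undiminished killing shows that reactive oxygen is not required.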